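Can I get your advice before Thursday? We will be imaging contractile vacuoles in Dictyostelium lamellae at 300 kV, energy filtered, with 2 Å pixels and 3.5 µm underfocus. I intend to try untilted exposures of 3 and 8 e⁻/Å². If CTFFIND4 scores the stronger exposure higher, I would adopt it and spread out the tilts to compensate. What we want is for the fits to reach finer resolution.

Expect 8 e⁻/Å² to score higher without fitting appreciably further, so the score would steer you wrong. In these lamellae, fit resolution follows local thickness, with thin areas doing best. Spreading the tilts that far also worsens alignment.

On Thursday, reconstruct your first few series after patch tracking and measure their thickness in IMOD. Read it alongside CTFFIND4's resolution output at effective zero tilt, allowing for pretilt. Then give the remaining time to vacuoles in the thinner regions, keeping 3° steps and about 3.2 e⁻/Å² per image.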